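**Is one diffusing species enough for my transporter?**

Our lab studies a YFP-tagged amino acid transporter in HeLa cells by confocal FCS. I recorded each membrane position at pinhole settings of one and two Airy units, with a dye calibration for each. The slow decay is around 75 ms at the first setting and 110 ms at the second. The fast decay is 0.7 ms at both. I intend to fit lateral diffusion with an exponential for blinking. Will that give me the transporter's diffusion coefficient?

**Best answer:** Yes, that model suits your data. A decay near a millisecond needs different treatment when it comes from tagged protein traveling on membranes inside the cell. Those molecules take longer to cross a larger observation volume, so their decay moves later when the pinhole opens.

Your two settings already address this. The slow time rose, showing that the observed region really grew, but the fast time stayed at 0.7 ms. That is how photophysics behaves, and it gives you no reason to add an intracellular diffusion component.

Fit each curve with:

G(τ) = (1/N)·[1 − A + A·exp(−τ/τblink)]/(1 + τ/τD) + G∞

N is the apparent particle number, A is the dark fraction, and G∞ is the offset. Use your observed decay times as starting values, and look over the weighted residuals as you normally would. Include a separate triplet factor if you also resolve a microsecond decay.

Finally, calculate D = w₀²/(4τD), taking the lateral radius w₀ from the matching calibration. The two settings should give the same coefficient within uncertainty.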